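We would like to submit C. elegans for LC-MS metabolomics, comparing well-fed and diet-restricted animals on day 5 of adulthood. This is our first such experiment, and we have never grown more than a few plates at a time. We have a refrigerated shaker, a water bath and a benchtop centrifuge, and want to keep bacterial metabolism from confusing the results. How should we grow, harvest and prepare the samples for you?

Please send five independent cultures per diet, each with about 2,000 worms, after piloting one pair with us.

1. Kill OP50 with 0.5% paraformaldehyde for an hour to stop its metabolism, wash five times and confirm killing by plating.
2. Bleach adults, hatch overnight and grow 500 L1s/mL in S complete with 6 mg/mL wet bacteria at 20°C and 180 rpm.
3. Add 100 µM FUdR at L4. Next day, confirm adulthood, wash and split into full and roughly one-fifth food, maintaining FUdR and replenishing food daily. Avoid restricting earlier, especially if you substitute heat-killed bacteria, on which even a half ration may arrest larvae as dauers.
4. On day 5, settle and wash three times in M9, then once in water, quickly and identically.
5. Freeze equal counts in liquid nitrogen or dry ice and ethanol, reserving some for protein normalization.
6. Ship on dry ice for extraction, including food-only and medium blanks.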